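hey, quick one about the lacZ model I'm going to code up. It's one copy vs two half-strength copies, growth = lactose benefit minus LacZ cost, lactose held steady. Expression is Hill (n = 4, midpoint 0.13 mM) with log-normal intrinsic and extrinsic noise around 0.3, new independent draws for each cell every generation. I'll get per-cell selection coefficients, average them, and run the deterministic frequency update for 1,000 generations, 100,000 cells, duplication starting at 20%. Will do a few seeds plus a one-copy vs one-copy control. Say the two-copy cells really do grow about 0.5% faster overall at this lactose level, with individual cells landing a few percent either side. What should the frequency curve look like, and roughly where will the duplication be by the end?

A genotype's share of the next generation depends on its total offspring, which is its cell count times its mean fitness. Averaging would miss something if expression states were inherited, or if whole generations had good and bad spells together. Your cells get fresh, independent draws at steady lactose, so neither applies. With a spread of about 3% across 20,000 cells, the mean wobbles by only about 0.02% per generation, against a 0.5% advantage, and those wobbles largely cancel over time. Since you calculate fitness per cell before averaging, the effect of noise passing through the Hill curve is already included too.

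So you should get a smooth logistic rise, with the odds of carrying the duplication multiplying by 1.005 each generation. Starting from odds of 0.25, it crosses 50% around generation 280, reaches about 75% at 500 and passes 90% around 720. At generation 1,000, the odds are 0.25 × 1.005^1000, or about 37, which puts the duplication at roughly 97%, flattening out but not yet fixed.

Your seeds should lie almost on top of one another, because the deterministic update has no reproductive drift. Adding drift at this population size would only move the endpoint by roughly a percentage point. The one-copy vs one-copy control should stay essentially flat at 20%, and a plot of ln[p/(1 − p)] for the duplication should be a straight line with a slope of about 0.005.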